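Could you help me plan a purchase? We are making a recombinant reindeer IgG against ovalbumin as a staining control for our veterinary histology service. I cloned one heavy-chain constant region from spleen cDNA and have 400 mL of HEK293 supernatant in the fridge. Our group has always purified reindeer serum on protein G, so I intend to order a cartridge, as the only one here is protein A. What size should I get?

Ordering now would treat a serum preference as a property of your clone, and could rule out a column that works. Serum can contain several subclasses, while you have one. Recombinant black flying fox IgG1, for example, purifies on both resins even though flying fox serum favours protein G. That does not establish what reindeer IgG will do, so test yours.

1. Assign your heavy chain to a subclass, and look for binding information on that subclass specifically.
2. Align its Fc with human IgG1. Compare the residues at the CH2–CH3 junction that contact protein A, then those that contact protein G.
3. If the protein A contacts are largely conserved, even with a few substitutions, load a small portion onto your cartridge, well below capacity.
4. Wash at pH 7.4, elute at pH 3.0 and neutralise promptly.
5. Compare load, flow-through and eluate by following the heavy chain, because free light chain can pass through during successful capture.

Order protein G if its contacts alone are conserved, or if substantial intact antibody escapes your cartridge.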